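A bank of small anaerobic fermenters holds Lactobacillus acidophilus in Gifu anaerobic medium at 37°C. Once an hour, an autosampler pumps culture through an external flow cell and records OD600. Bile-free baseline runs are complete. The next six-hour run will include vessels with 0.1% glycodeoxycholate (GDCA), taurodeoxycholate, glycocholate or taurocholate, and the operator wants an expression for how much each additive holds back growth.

Blank-corrected OD600 tracks biomass in the flow cell. Thus 100 × treated OD600 / control OD600 describes the vessels only if the pump delivers representative samples. That requires liquid cultures, yet 0.1% GDCA can progressively solidify this medium. The resulting error is unknown and cannot be subtracted, so it must be prevented: use 0.05% GDCA. The others, including the closely related taurodeoxycholate, can remain at 0.1%. Since supporting evidence is slight, verify flow hourly for six hours with and without cells, reducing any concentration that causes thickening.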